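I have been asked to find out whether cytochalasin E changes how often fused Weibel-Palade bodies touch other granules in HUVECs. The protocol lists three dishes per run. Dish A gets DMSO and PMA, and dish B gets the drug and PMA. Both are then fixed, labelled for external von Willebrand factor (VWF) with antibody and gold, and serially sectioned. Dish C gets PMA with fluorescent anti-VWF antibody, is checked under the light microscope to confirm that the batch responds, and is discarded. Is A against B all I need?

I should trace where the antibody goes while the cells are alive. In PMA-stimulated HUVECs, cytochalasin E and anti-VWF antibody together take the share of fused granules with a contact from around a tenth to around a half. The drug does not raise it alone, and the antibody barely does. If my scored dishes contained antibody during stimulation, I could not assign a rise to the drug by itself.

Only dish C is stimulated with antibody, though, and it contributes nothing to the counts. Its job is to tell me that the cells secrete. Dishes A and B first meet antibody after fixation, when it can no longer alter exocytosis. The comparison is sound, and adding more arms would only cost sectioning time.

I will keep the solvent and medium pH the same in both, code the blocks, and follow each gold-labelled granule through its sections. My measure will be the number touching another granule divided by all the fused granules scored. I am going ahead with three independent runs and comparing A directly with B.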